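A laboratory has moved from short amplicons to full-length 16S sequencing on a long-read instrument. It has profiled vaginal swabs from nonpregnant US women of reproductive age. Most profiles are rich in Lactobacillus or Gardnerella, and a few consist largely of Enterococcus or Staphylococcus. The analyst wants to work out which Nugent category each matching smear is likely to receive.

Start with what each instrument sees. Any sequencer reports shares of a total, whereas the microscopist counts cells per field. Absent Lactobacillus-like rods earn four points and cocci earn none, so equating few reads with no rods predicts 4–6.

But rods per field equal their share multiplied by all bacteria per field. A 1% share of 200 cells is two rods, which scores 2 if other scored forms are absent. Proportions alone therefore cannot fix the score, and the prediction must come from smears paired with similar communities.

To identify those communities, match taxon names to VALENCIA's reference centroids, which are mean subtype profiles. For sample proportions p and centroid proportions q, choose the highest θ = Σpq / (Σp² + Σq² − Σpq).

Then predict that subtype's commonest category. This is 0–3 for Enterococcus or Staphylococcus dominance, as for Lactobacillus dominance, and 7–10 for Gardnerella-rich communities.

The counting argument shows how low scores could arise, but their actual cause is untested. Evidence for these two rare subtypes is thin, so check your predictions against blinded smear readings.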